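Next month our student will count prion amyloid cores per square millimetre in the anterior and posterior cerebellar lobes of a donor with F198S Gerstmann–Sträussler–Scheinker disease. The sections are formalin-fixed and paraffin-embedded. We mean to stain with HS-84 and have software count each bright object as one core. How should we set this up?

Change the stain first. Your software would be counting rims or pieces of rims, because HS-84, like pFTAA, lights the material around these cores while the cores themselves remain dark.

Have your student find cores with thioflavin S, then confirm them on the next section with a mid-region prion protein antibody such as 3F4. Thioflavin S also stains the amyloid-β that borders many cores, so immunostain another adjoining section for that protein to help exclude rims. Compare the lobes using only the confirmed cores per square millimetre.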